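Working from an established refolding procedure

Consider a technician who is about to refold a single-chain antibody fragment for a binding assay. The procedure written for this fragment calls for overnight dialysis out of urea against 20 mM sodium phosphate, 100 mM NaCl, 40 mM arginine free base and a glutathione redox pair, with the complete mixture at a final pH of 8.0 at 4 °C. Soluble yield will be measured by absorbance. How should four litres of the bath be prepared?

A pH in a recipe may describe either the starting buffer or the finished solution. The distinction matters when arginine free base is added to weak phosphate whose pH was set beforehand, because the working value then climbs to about 10–10.5. In a procedure that depends on this alkalinity, an unrequested correction with acid can let the protein aggregate.

This procedure states the pH of the complete mixture, arginine included. The intended working condition is thus pH 8.0, and the ordinary practice of adjusting last reproduces it.

Dissolve the phosphate, NaCl and arginine in about nine tenths of the final volume of water, and chill the solution to 4 °C. Add the glutathione shortly before use, since its reduced form oxidizes on standing. Calibrate the meter with standards at the same temperature. The first reading will be well above the target, as expected from the ingredients. Add HCl gradually, with stirring, until the meter reads 8.0. Make the bath up to four litres with cold water and begin the overnight dialysis.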